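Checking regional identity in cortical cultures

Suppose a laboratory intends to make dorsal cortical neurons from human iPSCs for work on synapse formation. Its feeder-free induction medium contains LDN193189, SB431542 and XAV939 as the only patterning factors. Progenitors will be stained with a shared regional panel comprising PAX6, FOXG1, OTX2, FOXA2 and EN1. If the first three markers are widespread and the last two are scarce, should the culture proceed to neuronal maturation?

It should. The meaning of a scarce marker depends on the region the culture is meant to represent.

Low EN1 calls for action when the aim is midbrain dopaminergic progenitors. In that differentiation, in one human line at least, purmorphamine exposure can be long enough to give widespread FOXA2 and still leave EN1 low. Continuing the agonist at 2 µM through patterning markedly increases the EN1-positive fraction, which is why such schedules are judged by EN1/LMX1A co-expression.

The present culture is intended to become dorsal forebrain, and its medium contains no Hedgehog agonist that could be withdrawn too soon. EN1 marks midbrain and anterior hindbrain, so its abundance here would indicate off-target cells. Scarce FOXA2 is likewise appropriate. Adding purmorphamine would push the progenitors towards ventral fates at the expense of the cortical neurons required.

Read the panel in the ordinary way, with positive controls for the antibodies and a count of cells expressing PAX6 and FOXG1 together. When those cells predominate, leave the induction recipe unchanged and begin maturation.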